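Why is the predicted size so persuasive? Today I read that a six-subunit protein can leave a sizing column where four subunits should, apparently confirming its crystal structure. Shape and dissociation affect elution too, so it takes an independent mass measurement to tell.

I also read that sequencing of LCMV-infected tissue can overcount small interfering RNAs, because other viral fragments have overlapping lengths. An extra G at one end gives them away. Both mistakes survive until someone examines a property other than size.

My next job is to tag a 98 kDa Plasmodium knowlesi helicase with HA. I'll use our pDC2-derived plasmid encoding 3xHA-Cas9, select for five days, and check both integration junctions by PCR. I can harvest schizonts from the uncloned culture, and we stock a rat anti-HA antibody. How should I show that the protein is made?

A simple blot would identify it by size, with a probe that recognises two things I've introduced. Anything of similar size would pass for what I expected, as the hexamer passes for a tetramer. My counterpart to the stray viral fragments would be pieces of Cas9, and I could report expression where there is none.

In P. falciparum, this tagged Cas9 can outlast brief selection and give anti-HA bands near 168 and 95 kDa, the smaller presumably a breakdown product. For knowlesi that's only a suspicion, but an untransfected parent can't test it. I'll run a long gel with stage-matched parent, edited line, and a line whose only HA protein is the same Cas9, checking that this shows the 168 kDa band. The helicase should be unique to the edited line. If the Cas9 lane has an overlapping band, I'll need a helicase antibody or another tag.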